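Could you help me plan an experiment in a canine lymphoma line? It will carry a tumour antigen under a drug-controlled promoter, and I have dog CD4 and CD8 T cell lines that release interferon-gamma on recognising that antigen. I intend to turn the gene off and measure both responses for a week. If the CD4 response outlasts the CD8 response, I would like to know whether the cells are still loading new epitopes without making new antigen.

You will need to erase the current display and measure what comes back, since persistence alone could just reflect durable complexes.

Acid does this in Epstein–Barr virus-transformed human B cell lines. There, 20 minutes on ice at pH 3.1 removes detectable epitopes from class II and class I alike, and the cells survive to present again. I cannot promise that for dog cells. If it carries over, your CD4 response will vanish too, so do not count on it as an acid-resistant control.

Begin with the gene on. Wash cells in phosphate-buffered saline and divide them among mock treatment, a brief acid wash of one to three minutes, and a 20-minute exposure. Use 0.131 M citric acid with 0.066 M Na2HPO4, pH 3.1, on ice. Neutralise with plenty of medium and wash several times. Assess viability and recognition straight away and after two days in culture.

For every recognition test, fix the targets as you collect them, so that their display cannot change overnight. Give them 10 minutes in 1% paraformaldehyde, 10 minutes in 0.2 M glycine and a wash. Combine 100,000 targets with 2,000 T cells and read interferon-gamma at 18 hours. Include antigen-negative targets and keep the response below its ceiling.

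This pilot matters most, because without it you could not distinguish exhausted antigen from injured cells. If the cells die or stay invisible, try gentler conditions first. If they are still recognised straight after treatment, change the exposure and repeat. Take the mildest condition under which they survive, drop to background and recover.

Now turn the gene off. Treat one culture at once and another 48 hours later, and sample each immediately and daily beside untreated cells. Confirm that antigen synthesis has stopped by the later treatment, and take recovery after it as evidence of loading from existing protein.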